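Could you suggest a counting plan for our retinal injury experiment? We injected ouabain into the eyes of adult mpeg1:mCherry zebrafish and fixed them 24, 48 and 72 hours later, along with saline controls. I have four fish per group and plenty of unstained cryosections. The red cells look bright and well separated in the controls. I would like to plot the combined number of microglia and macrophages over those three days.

Stain for L-plastin with a green or far-red secondary, add DAPI, and count every intact nucleus surrounded by L-plastin signal, red or not. Although mCherry labels essentially all leukocytes in control retina, it misses many apparent macrophages at 24–72 hours, so red counts would understate your response. That evidence is limited, so record your own reporter-negative fraction.

Because L-plastin labels other leukocytes too, check neighbouring sections at each time with Mpx and H&E. If neutrophils are rare and macrophage morphology dominates, report microglia plus macrophages. Otherwise, subtract neutrophils or report total leukocytes.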